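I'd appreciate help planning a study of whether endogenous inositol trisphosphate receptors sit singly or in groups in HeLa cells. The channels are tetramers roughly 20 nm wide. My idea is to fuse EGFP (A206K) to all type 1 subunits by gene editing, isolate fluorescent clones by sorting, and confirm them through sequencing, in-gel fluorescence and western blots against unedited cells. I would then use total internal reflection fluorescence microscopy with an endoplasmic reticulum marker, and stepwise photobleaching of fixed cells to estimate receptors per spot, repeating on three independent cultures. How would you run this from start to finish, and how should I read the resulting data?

One consideration is whether the tag could create the groups. Ordinary EGFP dimerises weakly, which can matter on a membrane tetramer, but A206K disrupts that interface and weakens association by orders of magnitude. At endogenous expression, tag-driven clustering is unlikely.

Counting needs more care. A diffraction-limited spot is over ten channels wide, so its size says little. Roughly a fifth of EGFPs may be dark, and type 1 subunits can assemble with untagged types 2 and 3. Both effects lower counts, so they could hide small groups but cannot create large ones.

The plan is sound. Edit, sort and confirm that every allele is tagged, with full-length fluorescent protein, no untagged band or free EGFP, and near-parental abundance. Check that histamine-evoked calcium signals are preserved. Image live cells by TIRF to establish that spots lie on the reticulum and whether they move together as units. Then fix, minimise prior illumination, and bleach fresh fields to background. Count steps in isolated spots, and for bright spots divide initial intensity by the size of that spot's final steps, which allows for its depth in the evanescent field. Use unedited cells to set the detection threshold.

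Single channels should give at most four steps, commonly two to four. A substantial population well above four, exceeding the chance overlap expected from spot density on the reticulum, indicates groups. Dividing steps by roughly 3.2 gives a conservative receptor estimate, so 26 steps suggests about eight or more channels. This establishes grouping within a spot, without implying direct contact.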